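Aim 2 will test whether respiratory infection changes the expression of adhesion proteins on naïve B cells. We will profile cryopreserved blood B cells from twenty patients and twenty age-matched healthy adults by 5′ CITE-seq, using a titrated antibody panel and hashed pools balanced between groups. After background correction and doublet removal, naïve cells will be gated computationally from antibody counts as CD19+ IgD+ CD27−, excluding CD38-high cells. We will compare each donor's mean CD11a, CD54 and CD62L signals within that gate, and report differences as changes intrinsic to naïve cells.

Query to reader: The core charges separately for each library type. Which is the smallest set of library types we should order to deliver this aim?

Both our gate and our readouts come from antibody counts, so the surface protein library alone looks sufficient at first. With the usual 5′ reagents, hashtags are recovered in that same library, and cells can be called from antibody counts. Balanced pools handle batch effects, and comparing donor means avoids treating cells as replicates. Freezing can lower CD62L, but with matched handling that mainly costs sensitivity and does not affect our order.

The harder part is calling a difference intrinsic to naïve cells. An IgD+ CD27− gate also admits activated and atypical B cells, along with unswitched memory cells lacking CD27, though some labs find substantial memory contamination and others very little. Excluding CD38-high cells removes transitional cells and plasmablasts but leaves these behind. Infection can expand them, and their adhesion profiles differ from those of resting naïve cells. If a subset with three times the CD11a rose from 2% to 12% of the gate, our mean would rise by nearly a fifth without any naïve cell changing.

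Gene expression would let us recognise atypical and activated populations independently of the three proteins we are testing. However, resting IgD+ memory cells can sit close to naïve cells transcriptionally, and an infection response could blur that boundary further. Expression alone would also leave us unsure whether an activated cell was a responding naïve cell, which we want to measure, or a memory cell contaminating the gate.

Receptor sequences address that ambiguity, because somatic mutation and clonal expansion record a cell's history regardless of its present state. They cannot replace expression data, since some atypical cells remain unmutated. Each library therefore covers a gap that bears directly on our claim.

We should order three library types: surface protein including hashtags, gene expression, and BCR V(D)J. Within the antibody gate, we should calculate donor means from unmutated, unexpanded cells lacking a memory or atypical expression profile. Contamination of the gate is a risk whose size we cannot yet know, but we can be fairly sure that a smaller order would leave the word "intrinsic" inadequately supported.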